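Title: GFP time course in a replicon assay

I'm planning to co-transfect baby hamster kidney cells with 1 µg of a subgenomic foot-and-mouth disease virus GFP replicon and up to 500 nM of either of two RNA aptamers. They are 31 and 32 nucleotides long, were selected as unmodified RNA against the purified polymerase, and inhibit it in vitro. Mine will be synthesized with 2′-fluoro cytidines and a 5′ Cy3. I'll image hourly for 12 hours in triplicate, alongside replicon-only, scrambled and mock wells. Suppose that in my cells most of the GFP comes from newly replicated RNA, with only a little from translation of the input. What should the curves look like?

Follow the RNAs into a cell. The replicon is translated first, making a little GFP and the polymerase, and only then starts copying itself. The aptamer arrives at about the same time, so it can meet the polymerase as it is made. Some will stay in endosomes or be degraded, particularly with its uridines unprotected, but it needs to last only through the first few hours of amplification. Those losses are more likely to make inhibition partial than to abolish it.

Your aptamers also differ from the selected molecules, and the modifications could disturb folding or a contact with the protein. However, 2′-fluoro sugars favour the same conformation as ordinary RNA, and a terminal dye is usually tolerated. Some change in affinity is plausible, but losing activity in both aptamers across your dose range is less likely. An in vitro polymerase assay would check this if they appear inactive. The extra RNA could also reduce replicon delivery, which your scrambled wells will reveal if matched for dose and chemistry.

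I would expect mock wells to stay flat, and replicon-only wells to show a lag of roughly two to four hours, a steep rise, and a plateau around eight to twelve hours, possibly falling as cells round up. Scrambled wells should run close to that or somewhat below. The aptamer curves should start similarly, then rise more slowly to a lower, perhaps later, peak as the dose increases. Because input translation contributes little, that separation from scrambled should be clear, with a small residual signal even under strong inhibition.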